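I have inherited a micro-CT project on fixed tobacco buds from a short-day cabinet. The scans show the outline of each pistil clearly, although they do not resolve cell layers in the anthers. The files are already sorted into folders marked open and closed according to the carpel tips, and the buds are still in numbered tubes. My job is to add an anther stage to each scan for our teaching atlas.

I could copy stages from the standard table, but that would label every open pistil as preceding the tapetum. Closure is too slow for that. Under short days, the inner tapetum arrives roughly two days ahead of fusion, so the open folder probably mixes anthers with and without it. A sharper outline would not remove that overlap.

I need anatomy from the very buds we scanned. I will section a series across the size range and give each specimen separate entries for inner tapetum, outer tapetum and fusion. The closed folder needs checking too, since touching tips may retain two epidermises. I will take pistil lengths below 3 mm from the sections and compare them with the scan measurements.

Then I will plot each feature against length, including specimens whose organs imply different stages. Any outline found on both sides of tapetum formation is useless for predicting it. Timing is poorly established beyond one cultivar, so unsectioned buds will get estimates from my own plots, marked uncertain wherever the length ranges overlap.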